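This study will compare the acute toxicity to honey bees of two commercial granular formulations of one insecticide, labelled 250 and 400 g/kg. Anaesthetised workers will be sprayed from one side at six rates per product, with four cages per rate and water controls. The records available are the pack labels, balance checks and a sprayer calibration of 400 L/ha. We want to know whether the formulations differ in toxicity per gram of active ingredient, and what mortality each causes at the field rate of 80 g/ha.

Each product's entire dose scale rests on a label value that nobody has verified. If one pack were a fifth weak and the other a fifth strong, equally toxic formulations would appear to differ 1.5-fold. Extra cages and careful calibration would not reveal this. Errors that large are possible, although their frequency is poorly known, so both packs will be assayed before dosing.

**Content.** Three representative portions per pack will undergo validated chromatography against a certified standard. We will review recovery and replicate agreement and repeat unexpected results.

**Preparation.** Grams of product will equal 1000 × target rate (g/ha) × batch volume (L), divided by the product of deposit (L/ha) and assayed content (g/kg).

**Solutions.** Every mixture will be stirred, sampled as it is loaded and analysed. Discrepancies will prompt checks for settling, breakdown, and mixing or analytical mistakes. Samples that must wait will be frozen beside spiked stability controls, with rates corrected afterwards.

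**Deposit.** Tared discs will be sprayed and weighed at once before, during and after each series, with 1 µL/cm² converted to 100 L/ha.

**Primary analysis.** Mortality will be modelled against delivered g/ha, defined as analysed concentration (g/L) × observed deposit (L/ha). Median lethal rates will be compared on that scale. Field-rate mortality will be reported only where delivered rates reach 80 g/ha.

**Individual dose.** Approximate ng/bee will be 10 × delivered g/ha × 1.05 cm², the mean apparent exposed area. Because this area depends on the product, comparisons per bee will use residues from additional workers frozen straight after treatment.

**Contingency.** Should chemical analysis prove impossible, we will request certificates of analysis for both lots, add a higher rate and describe all rates as nominal. A modest difference between products will then not be attributed to formulation.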